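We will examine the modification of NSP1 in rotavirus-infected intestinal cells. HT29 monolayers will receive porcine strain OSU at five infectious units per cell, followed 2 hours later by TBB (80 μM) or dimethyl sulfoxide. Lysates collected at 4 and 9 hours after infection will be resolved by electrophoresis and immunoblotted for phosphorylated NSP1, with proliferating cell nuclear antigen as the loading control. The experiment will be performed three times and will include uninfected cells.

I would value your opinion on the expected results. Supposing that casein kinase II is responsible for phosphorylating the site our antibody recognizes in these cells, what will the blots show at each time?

Let's follow an infected cell. For the first two hours the virus enters, uncoats and begins transcribing without any drug present. TBB then arrives and inhibits casein kinase II before most NSP1 has been made. By 4 hours we have a small pool of NSP1, and by 9 hours a much larger one, nearly all synthesised under inhibition.

Could the cell simply stop making NSP1? Casein kinase II has many substrates, and 80 μM TBB is not perfectly selective, so seven hours of exposure could reduce viral protein synthesis in a way that PCNA would not reveal. However, entry is already complete, and rotavirus transcribes with its own packaged enzymes. Mimicking near-complete loss of the phospho-band would require a severe shutdown, whereas a modest reduction is more plausible. Reprobing for total NSP1 would let us measure that contribution.

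We might also carry over some NSP1 phosphorylated before the drug arrived. So little has been made by 2 hours that this should leave at most a trace.

With dimethyl sulfoxide, we therefore expect a phospho-NSP1 band at roughly 55 kDa, faint to moderate at 4 hours and stronger at 9 hours. With TBB, it should be much weaker or absent at both times, with the clearest contrast at 9 hours, although incomplete inhibition may leave a faint band. Uninfected cells should lack the band, and PCNA should be even throughout. Total NSP1, if probed, should still be present with TBB, showing that the loss is mainly of phosphorylation.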